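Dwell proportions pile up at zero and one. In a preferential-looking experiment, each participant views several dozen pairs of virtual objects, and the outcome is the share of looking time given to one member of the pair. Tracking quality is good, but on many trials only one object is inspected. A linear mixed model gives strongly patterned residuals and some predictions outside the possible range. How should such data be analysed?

I would use a mixed-effects ordered beta regression. It handles continuous proportions together with exact zeros and ones, and keeps predictions in range. With good tracking, those extremes are real behaviour and belong in the model.

1. Calculate target dwell divided by dwell on both objects for each trial. Exclude and count trials where neither was inspected, since their share is undefined.
2. Fit the model in R using glmmTMB with family = ordbeta(), or ordbetareg for a Bayesian version. Include condition, target side and trial order, with random intercepts for participant and object pair, and condition slopes where the design supports them.
3. Simulate data from the fit and check that it reproduces the proportions of zeros and ones, and the distribution between them, by condition and participant. Use DHARMa or posterior predictive checks, because ordinary residuals will look patterned even under a good model.
4. Report predicted mean shares and condition contrasts with intervals, comparing against 0.5 if preference is the question. Make sure these predictions include the endpoints.

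Ordered beta assumes that one underlying preference drives both exclusive looking and the division of time when both objects are seen. If the checks fail, or you expect different processes, use a zero-one-inflated beta model in brms. This separately estimates whether only one object was inspected, which one it was, and the share otherwise, at the cost of more parameters.

For a simple overall preference, averaging within participant and condition and analysing those means is a useful cross-check, although it does not generalise across objects. If almost every trial is zero or one, mixed logistic regression on which object received more looking loses little.

Avoid nudging the endpoints inward for a logit transform, since results depend on the constant chosen, or treating gaze samples as independent binomial counts, which exaggerates precision. Do also tabulate first looks by side: exclusive looking may reflect a habit of starting left and staying there.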